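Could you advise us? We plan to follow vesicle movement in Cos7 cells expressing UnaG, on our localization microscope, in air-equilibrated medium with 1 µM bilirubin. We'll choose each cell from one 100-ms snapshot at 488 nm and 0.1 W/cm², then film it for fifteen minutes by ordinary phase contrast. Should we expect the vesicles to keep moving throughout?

Live UnaG cells in air on that microscope do call a known problem to mind. At around 300 W/cm², oxygen makes the label switch off quickly, and prolonged exposure freezes cell movement, probably through reactive oxygen species. That is why single-molecule recordings need glucose oxidase and catalase alongside bilirubin.

Both effects depend on a heavy dose of excitation light, however, and your plan has none. The snapshot is three thousand times weaker and lasts a tenth of a second, and the movie itself uses only transmitted light. You also have no single-molecule flashes whose photon yield needs improving.

Expect the vesicles to carry on as in any healthy culture. Keep your air-equilibrated medium, hold the usual temperature and pH, and record as planned without a scavenger.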